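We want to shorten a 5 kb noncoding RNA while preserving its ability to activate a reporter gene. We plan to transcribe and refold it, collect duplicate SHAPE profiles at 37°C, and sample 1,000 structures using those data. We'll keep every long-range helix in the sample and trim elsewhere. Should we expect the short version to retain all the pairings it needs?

Your list of things to keep depends on how clearly each shows itself in one assay. Selection of that sort misses real cases with an untidy signal, and the remainder can look reassuringly consistent. People who time rotary molecular motors by watching attached beads lose many true rotors if they accept only neat circles, yet their kinetic curves still fit well.

Your neat circles are unreactive strands. At common settings, pairing is penalized above a reactivity of about 0.36, and all 1,000 structures carry that penalty. Contacts that form briefly or with protein help are probably open, or paired elsewhere, in your preparation. Expect a list that may be incomplete, so that you could trim away half of an essential helix. I can't give odds, since how often this happens is unknown.

Because SHAPE restraints favor the prevailing refolded form, add a fold without them before you cut. Allow any pairing distance, sample both runs, and pool their long-range helices. Keep those found only without SHAPE even when a strand is reactive or sits in a local hairpin. Both runs can miss contacts, so assay each deletion against the full-length RNA. Test the most probable shared helices, and the most probable unique to each run, by compensatory mutation. Preserve both strands wherever the double mutant clearly outperforms both singles and their product, with activities expressed as fractions of wild type.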